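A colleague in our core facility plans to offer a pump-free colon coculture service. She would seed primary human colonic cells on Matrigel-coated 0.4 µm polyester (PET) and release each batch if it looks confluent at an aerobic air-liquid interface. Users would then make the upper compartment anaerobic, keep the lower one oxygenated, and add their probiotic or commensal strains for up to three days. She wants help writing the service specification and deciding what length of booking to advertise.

The specification has to start with a different membrane, because the proposed release check would pass cultures that go on to fail. On 0.4 µm PET, sheets that are continuous in air develop damaged patches under anaerobic gas. A day with even *Lactobacillus rhamnosus* GG kills or detaches most of the cells. She should supply 8 µm PET with a thin, anchored, dried collagen I film, on which the sheet survives that exposure.

For production, give 8 µm PET (100,000 pores/cm²) 5 minutes of plasma and an hour in 5% aqueous 3-aminopropyltriethoxysilane. Wash it, treat with 1% glutaraldehyde for 30 minutes, and let it air-dry. Cast 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold and gel for 30 minutes at 37 °C. Remove the mold, dry for at least 5 hours at 40 °C, and rinse in water. Mount on an oxygen-impermeable insert, disinfect, rinse, and add a 1% Matrigel coat.

Allow six submerged days and four at the aerobic interface. Both interface stages need Advanced DMEM/F12-based medium containing 33 ng/mL vasoactive intestinal peptide and enough Wnt/R-spondin/noggin conditioned medium to give 20 ng/mL Wnt-3a. Users can add 1,000 colony-forming units in 100 µL, plug the insert in an anaerobic chamber, and move it to a normal incubator with the basal side oxygenated.

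Every order should include bacteria-free inserts of the same kind, since this support raises basal IL-8 secretion about eightfold at the aerobic interface. Its benefit isn't established across donors or for mixed communities, so such projects should first run both supports through anaerobic culture and 24 hours with their bacteria, comparing whole-membrane live-cell coverage.

Longer culture appears to lose viability, so drop the three-day booking. Advertise one day as standard, with a second available through washout and reinoculation at the cost of more cell death.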